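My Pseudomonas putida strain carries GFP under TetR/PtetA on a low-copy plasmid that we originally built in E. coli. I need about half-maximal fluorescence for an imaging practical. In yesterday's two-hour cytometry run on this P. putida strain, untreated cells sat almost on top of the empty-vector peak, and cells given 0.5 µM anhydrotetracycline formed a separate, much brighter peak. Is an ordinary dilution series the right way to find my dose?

Best answer: It is, and you can start today. The time to hold off is when a cassette brought over from E. coli is untested in P. putida, or is already bright there without inducer. Some are almost completely on in that species, leaving nothing to titrate. That behaviour is thinly documented, and designs sharing the TetR/PtetA name differ between labs, which is why each construct needs its own comparison with empty vector. Your run supplied that comparison. The untreated cells were dark and the treated cells were bright, so your plasmid is regulated in this strain.

Prepare about eight twofold dilutions downward from 0.5 µM, plus a zero-inducer sample and the empty vector. Keep the solvent concentration, medium and starting density constant, and read independent cultures at two hours. Plot background-subtracted median fluorescence against dose, and choose the concentration halfway between baseline and plateau. Extend the series if it misses either end.

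Before the practical, look at the histogram for that dose to confirm that the cells are reasonably uniform in brightness.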